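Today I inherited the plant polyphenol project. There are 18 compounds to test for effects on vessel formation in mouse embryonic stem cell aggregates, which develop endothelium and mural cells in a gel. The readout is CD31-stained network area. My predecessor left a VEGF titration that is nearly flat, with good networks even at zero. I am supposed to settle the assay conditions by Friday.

My first impulse is to repeat the titration more finely, but there may be no half-maximal dose to find. These mixed aggregates probably supply their own factors. Added VEGF and FGF2 can shift growth from assembly inside the aggregate toward outward sprouting while barely changing final area. A polyphenol could wreck vessels under one condition and spare them under the other, so any single medium risks losing hits.

After induction, I will therefore run all 18 in basal medium and also with 50 ng/mL VEGF plus 20 ng/mL FGF2. Both sets will share a plate, each with its own vehicle wells. I will divide treated area by vehicle area within each medium, set cutoffs from that medium's control scatter, and keep hits from either. Sheets and rounded cells need separate scores because they also stain for CD31. Before calling anything medium-dependent, I will test the compound-by-medium interaction over independent differentiations.

I cannot assume this carries over to our mouse line. My pilot must confirm networks in both media and more early sprouts with supplements.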